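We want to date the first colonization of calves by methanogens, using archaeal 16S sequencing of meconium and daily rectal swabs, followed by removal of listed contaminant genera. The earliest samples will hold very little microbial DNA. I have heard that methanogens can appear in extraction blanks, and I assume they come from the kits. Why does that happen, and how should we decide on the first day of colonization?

Methanogens do appear in blanks in subsurface work, and might in yours. Laboratory contamination, kits included, is one candidate, though transfer from real samples would also fit.

Each library combines calf-derived DNA with anything introduced. Deleting listed genera retains unlisted methanogens from both, so first detection need not mean colonization.

Therefore sequence unused swabs opened in the barn, extraction blanks and no-template reactions with your samples' reagent lots and primers. Compare unfiltered counts of exact variants. Treat ages with blank-like counts or missing controls as unresolved, and date probable colonization from the earliest recurring variants absent from all controls.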